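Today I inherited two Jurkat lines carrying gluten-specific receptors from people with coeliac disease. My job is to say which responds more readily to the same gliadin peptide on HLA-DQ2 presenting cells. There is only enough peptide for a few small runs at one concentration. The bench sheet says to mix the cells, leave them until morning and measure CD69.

With only one dose, everything hangs on when I harvest. By morning both lines could have reached their CD69 plateau, even if one is some ten times less sensitive. I will instead stain at about 4 hours, before the slower line can catch up, and rank them by intensity and percentage positive. That timing has not been widely tested, so my first run will cover 2, 4, 6 and 20 hours. I want the leader above background but still rising. A tie would send me to an earlier sample.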